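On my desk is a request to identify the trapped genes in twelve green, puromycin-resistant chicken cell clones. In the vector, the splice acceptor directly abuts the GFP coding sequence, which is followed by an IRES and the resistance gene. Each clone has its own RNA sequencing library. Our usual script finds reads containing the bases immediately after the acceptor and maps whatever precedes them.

Searching beside the designed acceptor goes wrong when an IRES or long linker lies between it and the reporter, because cryptic splicing can remove the search target without abolishing fluorescence. This vector has nothing in that interval. Its IRES comes after GFP, so the script's target is already the beginning of the coding sequence that these green cells express.

I will run the script unchanged, check that the mapped host segments end at splice donors, and confirm each insertion's position and orientation by genomic flanking PCR.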